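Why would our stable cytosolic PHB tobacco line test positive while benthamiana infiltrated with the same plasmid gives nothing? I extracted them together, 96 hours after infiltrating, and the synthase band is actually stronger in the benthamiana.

Accumulation time is the likeliest difference. Your tobacco has been storing PHB for weeks, whereas the benthamiana has had only two or three days of good expression, often too little for detectable cytosolic polymer. The band shows how much synthase is present, but slow precursor supply probably sets the rate.

- Include p19, re-infiltrate the same areas on day 5 as expression soon fades, and harvest on day 13, using 50 to 100 mg of dry leaf. A signal then would point to timing. Earlier may work, but pilot it first.
- If it stays blank, check PhaA and PhaB expression, since the synthase band says nothing about them. Use day 4 tissue, as bands can vanish by day 13.
- If both are present, try NphT7 in place of PhaA to boost acetoacetyl-CoA, or target the pathway to plastids for higher yields.

Also dilute the tobacco sample tenfold with wild-type leaf powder. If that loses the peak, you could easily be missing a few days' production.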